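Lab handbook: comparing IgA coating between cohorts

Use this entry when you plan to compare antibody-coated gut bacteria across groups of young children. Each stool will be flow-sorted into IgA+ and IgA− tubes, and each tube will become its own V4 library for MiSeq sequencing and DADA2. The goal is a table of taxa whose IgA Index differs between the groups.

Two separate libraries from one stool can return very different read totals. The overall index profile varies with that disparity even once both are rarefied.

1. Enter rel_depth = log2(IgA+ reads / IgA− reads) in the sample sheet first, because rarefied tables no longer contain it.

2. Plot it by group and batch, because barely overlapping groups must be reported as confounded.

3. Rarefy to 5,000 reads and calculate −(log pos − log neg) / (log pos + log neg), adding 0.0000001 to both relative abundances to avoid logging zero. Omit taxa absent from 75% or more of any batch.

4. Run PERMANOVA on Euclidean distances to measure how profiles relate to rel_depth and batch.

5. Fit index ~ group + rel_depth + batch + site + age + sex. Control the false discovery rate, since you are testing many taxa.

6. Bootstrap hits and compare directions across batches to expose unstable findings.

7. Refit without rel_depth, because depth may not be the cause and adjustment isn't proven to improve accuracy. Put both versions in your report.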